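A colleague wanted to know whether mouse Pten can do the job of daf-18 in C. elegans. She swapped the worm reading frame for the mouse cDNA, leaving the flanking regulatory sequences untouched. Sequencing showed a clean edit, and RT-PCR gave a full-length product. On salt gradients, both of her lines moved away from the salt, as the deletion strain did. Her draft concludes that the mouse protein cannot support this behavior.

That conclusion is premature. A correctly inserted, transcribed cDNA between the worm's own promoter and 3′ UTR can look null even when its protein can substitute at single copy. Human PTEN behaves this way at daf-18, possibly because too little protein is made.

She should rebuild using the whole arrangement that works for the human gene: native promoter, GFP::T2A, in-frame cDNA with its stop codon, and unc-54 3′ UTR. The loxP-flanked cassette carrying neomycin resistance and pharyngeal GFP goes downstream and stays in. Changing only the UTR is a gamble, because its contribution has not been isolated.

The evidence covers only human PTEN, so she must check the mouse version herself. She should run it on the same day as wild type and a matched null lacking the cDNA, treating plates as replicates. Partial rescue counts if the gap from the null comfortably exceeds plate variation.

If it still fails, she should overexpress the cDNA in the relevant tissue from an extrachromosomal array. Rescue there would point back to the knock-in's expression design.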